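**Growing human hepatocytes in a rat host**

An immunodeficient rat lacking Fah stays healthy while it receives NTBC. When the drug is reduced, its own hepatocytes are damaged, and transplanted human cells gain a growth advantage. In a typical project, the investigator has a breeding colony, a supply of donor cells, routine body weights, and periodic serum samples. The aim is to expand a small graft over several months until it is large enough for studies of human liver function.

The customary practice in mice is to withdraw NTBC and restore it when weight falls. In rats this tends to come too late, because they decline much faster and their weight does not dependably reflect liver injury. A continuous low dose merely delays death. Each injury period must therefore end on a date set in advance.

1. Calibrate the colony in small untransplanted groups. Find a dose that injures substantially while extending survival, then the longest phase tolerated repeatedly, using survival, ALT, AST, and fibrosis. Verify with Ki67 that a few percent of host hepatocytes proliferate during cycling and that retrorsine suppresses this.
2. Keep prospective recipients on 5 mg/L NTBC in drinking water.
3. Fourteen days before transplantation, give 30 mg/kg retrorsine intraperitoneally.
4. Seven days before transplantation, begin the cycle. Unless calibration indicates otherwise, use **0.2 mg/L for 7 days and 5 mg/L for 4 days**.
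5. Transplant 2.5 million hepatocytes through the portal vein.
6. Repeat the cycle until the experiment ends, issuing dated water changes to staff. Never prolong the low dose for an animal that appears well. With nine-day phases, expect to lose about half.
7. Continue weighing and clinical checks as grounds for early rescue or humane killing.
8. Monitor serum human albumin, and confirm repopulation as the human-marker-positive fraction of whole sections from three lobes.

Most recipients should survive for months, but growth is slow. A good graft may occupy roughly a third of the liver by seven months, and some plateau far lower. Projects should not depend on near-complete replacement within half a year.

The evidence for this regimen is limited, and the contribution of scheduling has not been separated from those of dose and retrorsine. Weight-triggered rescue at the low dose is untested. The first step provides the local check, and any other species requires its own calibration.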